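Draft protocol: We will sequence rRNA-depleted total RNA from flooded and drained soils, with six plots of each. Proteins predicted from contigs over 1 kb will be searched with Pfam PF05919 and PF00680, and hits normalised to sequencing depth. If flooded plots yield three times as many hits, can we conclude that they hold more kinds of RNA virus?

Comments: The tally assumes that a detector responds only to the thing it is named after. One trained on a mixture responds to each ingredient, so a rise in either looks the same.

These RNA-dependent RNA polymerase (RdRp) profiles have had reverse transcriptase (RT) relatives in their source alignments, including group II intron proteins. Soil bacteria can transcribe such introns, so a bacterial shift could pass for viral diversity. How much this affects your libraries needs measuring, since even strong hits are not necessarily viral.

1. Build trees of the source alignments, and identify RdRp and RT groups from known members.
2. If both occur, make a profile from each. Otherwise, use a separate RT reference profile.
3. Score all hits both ways, keeping those that favour RdRp and setting near ties aside.
4. Confirm survivors with PalmScan and a structural match, then compare treatments using only the confirmed sequences.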